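Dear Tomas,

Someone preparing bacterial extract to make proteins in a tube would naturally assume that more ultrasound breaks more cells and gives a better extract. At about twice the optimal energy, though, activity falls, possibly because interfering material is released. A warm incubation and another spin help restore it. The broader point is that a step which opens material up can also spoil it for its next use.

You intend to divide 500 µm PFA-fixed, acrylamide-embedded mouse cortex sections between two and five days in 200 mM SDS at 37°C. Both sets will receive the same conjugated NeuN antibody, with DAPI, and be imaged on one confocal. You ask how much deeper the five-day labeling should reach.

It may well be shallower. Detergent exposure is your ultrasound, and antibody binding is the activity that must survive it. Since DAPI and the surfaces can look normal, you could mistake a faint interior for missing neurons. Unlike the extract, your tissue has no established rescue, so the exposure must be right beforehand.

For these sections, one to two days can give the best labeling, with depth declining by day three. Epitope damage is the probable reason, but laboratories report mixed results, so add one-day and three-day sets and see for yourself. Use three animals and an 18–24 hour stain. Select the time by where background-corrected signal halves, and inspect brightness too, because lost epitopes consume less antibody and can mimic good penetration.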